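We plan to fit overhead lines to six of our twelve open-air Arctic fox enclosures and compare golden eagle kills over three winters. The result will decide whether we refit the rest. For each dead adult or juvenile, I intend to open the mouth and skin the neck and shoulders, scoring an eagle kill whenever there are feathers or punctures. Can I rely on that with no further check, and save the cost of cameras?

Yes, those are the right places to look. Some captive Arctic foxes killed by golden eagles have neck and shoulder punctures without any in the skull, and feathers occur in the mouths of both adult and juvenile victims. Skull inspection alone can miss kills.

Your scoring rule cannot stand alone, however. The examination's accuracy is not known, and neither is the frequency of feathers in foxes that were merely scavenged. If the lines changed scavengers' access, counting feathers as kills might create a false difference between designs.

1. Assign the lines at random, and put cameras on all twelve enclosures.
2. Search both designs equally often, and recover bodies quickly. Most of a fox can be consumed in around four hours. Photograph tracks before disturbing the snow.
3. Note the jaw position, open the mouth, and package any feathers separately for identification.
4. Examine the skull and skin the back of the neck and shoulders, recording punctures and the trauma around them. Talons are the likely source of such wounds.
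5. Have someone unaware of the pen design assess the carcass, then combine the wounds with tracks and images to reach a verdict. Leave cases with only feathers unresolved. Do the same for stripped bodies with no other evidence, since these can lack talon marks.
6. Test the feathers using stored carcasses whose causes of death are independently known. You need both eagle kills and foxes that eagles ate but did not kill. If eagle feathers appear only in the kills, admit them as supporting evidence. Otherwise, or if either group is unavailable, they remain a lead.
7. Calculate eagle kills and total deaths per fox-month for each enclosure. Compare designs with unresolved deaths first excluded and then counted as kills.

Keep the cameras in the budget, and refit the remaining pens if the lines show a clear benefit under both counts.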